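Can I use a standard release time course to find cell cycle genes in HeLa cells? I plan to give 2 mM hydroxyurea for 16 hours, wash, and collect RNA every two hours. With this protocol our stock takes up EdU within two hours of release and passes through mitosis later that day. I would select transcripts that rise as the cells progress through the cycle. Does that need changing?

Your design is fine. Selecting genes by their behaviour after washout goes wrong when the cells haven't actually resumed cycling and something else is taken as evidence that they have. Juvenile liver flukes are an example. Given 25 mM hydroxyurea for a week, they grow again within three days of its removal, yet EdU-labelled nuclei remain scarce. Someone judging those animals by size could demand a transcript rebound and throw away real stem cell genes.

You have the evidence that size cannot supply. Under your own dose and timing, your cells incorporate EdU and go on to mitosis, which demonstrates that the block reverses. Brief hydroxyurea synchronisation is routine in many cell lines, and the behaviour of a worm after a week of exposure is no reason to abandon it or to add a different screen.

Keep your usual replicates and an unsynchronised control, collect every two hours, and select the transcripts that rise with cell cycle progression as you intended.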